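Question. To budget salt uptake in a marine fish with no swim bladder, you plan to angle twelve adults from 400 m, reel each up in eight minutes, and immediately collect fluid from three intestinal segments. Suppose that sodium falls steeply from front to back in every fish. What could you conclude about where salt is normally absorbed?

Model answer. Every specimen travels rapidly through a medium unlike the fluid being sampled. If that medium enters a tube at one end, it leaves a gradient, and identical journeys make that gradient repeatable.

Here, dragging probably forces seawater into the intestine, even on a short ascent without a swim bladder. That would raise anterior sodium, chloride and osmolality and dilute magnesium, imitating progressive absorption. The budget could credit the intestine with removing salt that arrived only during capture, so the result cannot locate resting uptake.

I would transfer most fish straight to aerated seawater at bottom temperature, and sample at intervals from about nine days until values plateau, leaving them unfed and unhandled for the last four days. Gut and plasma osmolality should then nearly match. I would base the budget on these fish, and report the deck samples as a capture-affected comparison.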